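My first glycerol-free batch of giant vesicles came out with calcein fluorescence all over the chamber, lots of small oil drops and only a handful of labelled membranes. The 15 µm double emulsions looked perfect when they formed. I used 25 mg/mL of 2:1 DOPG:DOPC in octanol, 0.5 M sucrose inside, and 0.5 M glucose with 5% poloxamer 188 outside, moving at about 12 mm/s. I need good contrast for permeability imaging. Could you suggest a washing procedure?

Washing would clear the background but leave you with very few vesicles. Your images suggest that they burst while separating from the octanol, which 5% poloxamer can cause once glycerol is removed. This is not universal: other labs' outcomes run from reliable success to near-complete loss, and the reason is untested.

Check it with two small batches. Keep one unchanged, and make the other with 0.1% w/v poloxamer outside and 0.02% inside. Count membrane-bounded, calcein-filled vesicles in equal volumes, and adopt the lower level if it rescues them.

Next, look for lingering oil caps. Your lipid concentration and charge are already suitable, but your flow is fast enough that it may hinder separation. If caps persist, reduce total flow divided by channel cross-section to roughly 1 mm/s. Use a channel about 12.5 µm high and 30 mm long, which gently squeezes the droplets for 30 seconds. If necessary, finish with a one-minute spin at 2,000 × g.

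Support for these adjustments is limited to one setup, so verify dye retention again before starting your permeability measurements.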